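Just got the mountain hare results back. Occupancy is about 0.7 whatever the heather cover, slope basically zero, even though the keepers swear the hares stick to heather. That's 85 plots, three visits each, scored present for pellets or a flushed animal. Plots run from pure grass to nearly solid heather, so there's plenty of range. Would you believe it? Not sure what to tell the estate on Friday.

I wouldn't yet take it to mean that heather doesn't matter. You and the keepers could both be right, because occupancy only asks whether hares use a plot at all. One passing hare scores the same as ten residents, and pellets last for months, so where hares are common, presence can be flat across a large difference in density. That's my best bet.

The other strong candidate is detection. Pellets are harder to find in deep heather and hares sit tight there, which could cancel a real rise in occupancy. If you haven't already, put heather cover on detection as well as occupancy, then run pellets and flushes separately. Detection falling with cover while the occupancy slope turns positive would point to this. Finding the same old pellets on each visit can also make detection look better than it is.

The keepers also mostly see where hares lie up by day, whereas pellets include night feeding, often on grass. If flushes rise with heather and pellets don't, that fits, especially if your occupied grass plots are within a few hundred metres of heather.

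False positives, from old pellets, rabbit pellets or hares flushed just outside the plot, could also flatten the slope. If your notes allow, grade each record as certain or doubtful. Should the grass plots rest mostly on doubtful ones, give pellets and flushes their own true and false detection probabilities, with certain records fixing a plot as occupied.

Before Friday, look at predicted occupancy at 10% and 90% cover, with confidence intervals. With 85 plots, a slope near zero may still leave room for a sizeable effect.

To settle it, clear fixed quadrats in about 30 plots across the heather range, perhaps ten per plot, and count fresh pellets after two or three months, searching by hand. Night counts with a lamp or thermal imager are better if the estate mainly wants numbers, though tall heather hides hares from those too.

I'd tell the estate: "Hares are widespread, using roughly 70% of our plots, on both grass and heather. This survey doesn't measure where they're most numerous, so the keepers may well be right, and we wouldn't change heather management on the strength of it."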